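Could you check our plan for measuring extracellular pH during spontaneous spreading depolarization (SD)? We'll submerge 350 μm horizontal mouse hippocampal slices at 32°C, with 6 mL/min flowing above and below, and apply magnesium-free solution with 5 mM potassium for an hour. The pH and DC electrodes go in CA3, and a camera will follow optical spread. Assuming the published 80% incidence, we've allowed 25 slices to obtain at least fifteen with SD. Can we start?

Your numbers rest on someone else's event rate, and those can fail when a recipe moves into a different preparation. With this solution, the differences that matter most are species and chamber. Submerged rat slices give mainly seizure-like events and almost no SD, while mouse slices supplied only from above give SD about a fifth of the time.

That error requires a mismatch, however, and you have none. Mouse slices with flow on both sides are the very preparation that the 80% describes, and your thickness, temperature, flow rate, recording site and duration agree too. You can expect about twenty slices with SD, which leaves a reasonable margin over fifteen. Go ahead with the 25 slices as written.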